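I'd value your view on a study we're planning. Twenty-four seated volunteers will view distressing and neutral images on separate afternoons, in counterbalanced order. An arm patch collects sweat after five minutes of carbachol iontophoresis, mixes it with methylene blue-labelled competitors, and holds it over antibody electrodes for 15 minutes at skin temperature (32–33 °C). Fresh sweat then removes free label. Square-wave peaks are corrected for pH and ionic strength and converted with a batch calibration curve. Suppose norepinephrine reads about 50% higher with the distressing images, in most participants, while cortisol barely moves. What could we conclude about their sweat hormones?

In a competitive assay, more hormone means less bound label and a smaller peak. A false rise would therefore require something that lowers the norepinephrine current specifically on distressing afternoons.

Temperature is one candidate, since stress can constrict skin vessels, and both antibody binding and methylene blue electron transfer depend on temperature. However, incubation stays at 32–33 °C. One degree would plausibly shift the response by roughly a few percent, well short of explaining a 50% concentration change. A large general disturbance would probably move the cortisol reading too.

Stress could also change sweat flow and composition. On the arm, though, carbachol should dominate secretion in both sessions. The fixed 15-minute hold keeps flow from setting the binding time, and pH and ionic strength are corrected. Any remaining effect is unlikely to be large enough, while batch calibration error and session order should not consistently favour one condition.

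Timing matters mainly for interpreting cortisol. Sympathetic responses start within seconds, whereas cortisol typically peaks roughly 20–30 minutes after a stressor begins and must then reach sweat. Early collection could miss a later rise, although passive image viewing often evokes little cortisol anyway.

The reasonable conclusion is that distressing images raised norepinephrine in stimulated sweat by about half relative to neutral images, with little change in sweat cortisol during the sampled window. This is consistent with sympathetic activation. It does not establish an equal rise in plasma norepinephrine or exclude a later cortisol response.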